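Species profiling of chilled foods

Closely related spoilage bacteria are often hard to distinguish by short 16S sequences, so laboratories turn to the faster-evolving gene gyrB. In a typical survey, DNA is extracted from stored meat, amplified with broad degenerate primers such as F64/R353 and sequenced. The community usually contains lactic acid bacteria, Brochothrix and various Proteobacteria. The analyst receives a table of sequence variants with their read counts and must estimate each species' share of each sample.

Assign the variants against references for both gyrB and its paralogue parE, which these primers also amplify in Firmicutes. Then calculate:

Abundance = (species' gyrB reads + species' parE reads) / (all gyrB and parE reads in the sample).

Many food Firmicutes yield 60–95% of their reads from parE, whereas Proteobacteria yield only gyrB. Counting gyrB alone therefore undercounts those Firmicutes severalfold. Do not halve the sums, since pooling does not tend to inflate these species. The estimates are semiquantitative and should be checked against a mock community and either 16S profiles or qPCR.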